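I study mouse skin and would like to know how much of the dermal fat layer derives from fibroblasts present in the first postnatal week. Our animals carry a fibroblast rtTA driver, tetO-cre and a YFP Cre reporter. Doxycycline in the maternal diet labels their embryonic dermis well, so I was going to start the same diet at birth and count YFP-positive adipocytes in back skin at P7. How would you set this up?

I would inject the newborns as well as feeding the dam. Your embryos received doxycycline across the placenta, whereas these pups would get it from milk, probably in inadequate amounts. Every fibroblast that escapes labeling produces unlabeled descendants, which you might wrongly assign to another source. Injecting the dam leaves the same dependence on nursing.

This regimen comes from Pdgfra tracing in lung, where its advantage is described without numbers and poor milk transfer is only the presumed cause. Diet alone might be enough for your driver in skin, so begin with a pilot.

1. Keep all dams on standard chow until they give birth, to avoid marking embryonic populations.
2. Assign separate litters to pup injection plus diet, diet alone, and no drug. Compare animals of the same genotype.
3. In the injection group, weigh each pup at P0 and give a single intraperitoneal dose of 100 mg/kg doxycycline. Volume in µL equals dose in mg/kg times weight in grams, divided by concentration in mg/mL. At 10 mg/mL in sterile saline, a 1.2 g pup receives 12 µL. Choose a 30-gauge or finer needle and inspect the site for leakage.
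4. Provide 625 mg/kg doxycycline chow to the dams of both treated groups from P0 to P7.
5. Collect the skin, stain for the protein corresponding to your driver, and calculate the share of positive cells with YFP. Use this efficiency to choose the route. Untreated skin should contain very few labeled cells.
6. If even injected pups are poorly covered, check how the injections went, and then test repeated dosing.

Once coverage is good, count the labeled share of adipocytes for contribution and the adipocyte share of labeled cells for fate. Any cell expressing the driver during the week can be marked, so confirm that adipocytes do not express it themselves.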